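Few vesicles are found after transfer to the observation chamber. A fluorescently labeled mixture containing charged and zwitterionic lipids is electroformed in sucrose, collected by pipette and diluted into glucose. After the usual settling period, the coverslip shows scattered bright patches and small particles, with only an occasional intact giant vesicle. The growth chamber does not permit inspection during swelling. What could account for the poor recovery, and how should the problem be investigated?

Most likely the vesicles are bursting on the coverslip and leaving bright bilayer patches, especially if the charged lipid is cationic. Coat the glass with 1 mg/mL casein or BSA for 15 minutes and rinse with glucose, or use PLL-PEG for cationic membranes.

Compare one harvest on bare and coated glass, watching as vesicles land. Survival on the coating confirms adhesion. If both fail, inspect an aliquot diluted in the growth sucrose, searching above the glass. Intact vesicles there implicate the glucose, so match osmolalities within about 5%.

If that aliquot is also poor, suspect harvesting or growth. Pipette slowly with a cut tip, spread a thinner film, dry it under vacuum for an hour, and run a DOPC control. If only DOPC grows, try swelling the mixture on PVA gel. For DOPE/DOTAP with about 5 mol% aromatic dye, first try electroforming near 3 °C, since the dye can promote connections between bilayers that probably hinder swelling at room temperature.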